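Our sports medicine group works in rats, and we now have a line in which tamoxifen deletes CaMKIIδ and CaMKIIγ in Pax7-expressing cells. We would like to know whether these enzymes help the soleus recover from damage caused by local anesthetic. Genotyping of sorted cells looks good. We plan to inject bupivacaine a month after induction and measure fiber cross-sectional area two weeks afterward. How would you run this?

I would measure after a second injury. In mice, CaMKII can linger in dormant satellite cells for at least three months after deletion, so your month's wait could leave enough to hide an effect. That evidence is preliminary and may not transfer, so blot freshly isolated rat satellite cells first.

Unless the protein is already gone, injure every group once to dilute it through proliferation. Allow complete repair, piloting eight weeks as a starting point. Confirm loss against controls in myoblasts from separate injured rats, then reinjure the same soleus and measure fibers 14 days later.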